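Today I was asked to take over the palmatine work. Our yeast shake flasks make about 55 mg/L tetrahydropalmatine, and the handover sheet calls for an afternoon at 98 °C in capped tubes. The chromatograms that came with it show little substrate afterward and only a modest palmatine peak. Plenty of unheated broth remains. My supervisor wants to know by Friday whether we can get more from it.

The natural first move is to shorten the heating to limit degradation. Yet the missing material is probably only partly oxidized, and 36 hours could deliver around four times what four hours does. That explanation is inferred, so I will check whether late palmatine gains exceed substrate losses.

I will pull replicate tubes at 0, 4, 12, 24, 36 and 48 hours, writing nothing off until palmatine plateaus. On Friday I will report moles gained over the unheated sample per mole of starting substrate. Anything from a third to four fifths would be plausible.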